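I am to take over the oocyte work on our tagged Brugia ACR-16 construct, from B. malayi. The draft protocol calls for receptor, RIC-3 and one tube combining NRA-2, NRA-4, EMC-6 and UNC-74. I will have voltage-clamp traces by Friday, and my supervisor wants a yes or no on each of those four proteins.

That tube can't give four verdicts. NRA-2 weakly rescues the untagged receptor with RIC-3, whereas mixtures containing it give less or nothing. I'll compare RIC-3 alone, each single addition and the tube, using one batch and day, with a proven relative alongside.

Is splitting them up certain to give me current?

No. The rescue is small and noisy, and my tagged version needs its own test. Splitting keeps me from blaming a helper for its mixture's failure. I'll judge each separately and retire the tube unless it equals or betters the best one.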